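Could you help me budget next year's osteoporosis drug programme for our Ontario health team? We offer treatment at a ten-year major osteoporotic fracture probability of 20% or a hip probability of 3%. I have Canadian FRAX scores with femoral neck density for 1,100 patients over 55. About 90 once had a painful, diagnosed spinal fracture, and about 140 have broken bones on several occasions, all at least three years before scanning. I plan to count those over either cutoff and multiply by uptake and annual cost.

Your spinal and repeat fracture patients stand out, because FRAX scores them as though they had any single prior fracture. Their risks are higher than it reports, so your budget would probably run short.

1. Tally each patient's distinct, clinically diagnosed low-trauma fractures, ignoring skull, neck, hands, ankles and feet. Check that prior fracture was ticked wherever one qualifies.
2. Where the tally is two or more, multiply the major fracture score by 1.3 and the hip score by 1.7. These patients become eligible from raw scores of about 15.4% or 1.8%.
3. Where the sole fracture is clinical vertebral, multiply just the major score by 1.3. Anyone in both of your groups belongs in step 2 only.
4. Keep all remaining scores, including those after an isolated hip fracture.
5. Recount eligible patients, then apply uptake and cost.

Present the unadjusted budget alongside this one. The factors have not been validated externally and may overstate risk after exactly two fractures. The hip factor is loose enough that I would also cost it at 1.3 and 2.1.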